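Does a test that finds most things correctly deserve your trust on the rest? Screen Yersinia enterocolitica genomes against a standard database, and you can recover gene after gene while missing one, ail, in every carrier. The stored version is probably too unlike this species' own. Success with some targets doesn't establish sensitivity to a variant.

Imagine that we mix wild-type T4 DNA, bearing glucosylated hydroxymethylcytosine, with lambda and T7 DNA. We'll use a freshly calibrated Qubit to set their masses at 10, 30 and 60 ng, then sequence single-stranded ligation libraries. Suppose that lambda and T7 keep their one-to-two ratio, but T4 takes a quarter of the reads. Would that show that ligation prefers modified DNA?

Notice that our supposedly known inputs come from a detector calibrated on just one form of the substance. Other forms can be underreported while everything else behaves perfectly. Lambda and T7 are the genes that the search finds, and T4 is ail, except that it gives a plausible low number instead of a blank. We could credit the library with a surplus that we pipetted ourselves.

Indeed, Qubit appears to underestimate T4 about threefold, probably because the modified bases impede the dye. Ligation recovers it fairly well, delivering roughly two to three and a half times its nominal share. You would see severe loss with multiple displacement amplification.

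So redo the arithmetic: 30 ng in a total of 120 is a quarter, with no preference required. That factor is approximate, so measure clean stocks by absorbance as well. Divide T4's absorbance-to-Qubit ratio by the ordinary genomes' ratio, multiply its 10 ng by the result, and judge the reads against the recalculated shares.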